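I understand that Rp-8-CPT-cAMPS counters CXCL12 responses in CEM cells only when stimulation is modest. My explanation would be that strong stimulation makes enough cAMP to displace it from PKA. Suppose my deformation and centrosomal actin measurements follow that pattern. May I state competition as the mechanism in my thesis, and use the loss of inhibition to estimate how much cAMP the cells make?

You may propose competition, but you cannot assert it or calculate cAMP from it. What happens is that the antagonist shifts resting shape and actin, spares both responses at high CXCL12, and partly inhibits them at lower doses.

To see what follows, write each measurement as M(t, c) = B(t) + R(t, c), where B is the baseline under treatment t and R is the response to dose c.

Subtracting stimulated vehicle cells from stimulated drug-treated cells mixes a difference in B with a difference in R. Since R is zero without chemokine, isolate it as R(t, c) = M(t, c) − M(t, 0). Fractional inhibition is then 1 − R(drug, c)/R(vehicle, c), provided vehicle cells respond clearly.

That fraction could vanish at high doses because cAMP displaces the drug. It could also vanish because the drug creates a resting state that only strong stimulation overcomes. Subtraction cannot distinguish these causes.

Hold the antagonist at 200 µM for 30 minutes, and calculate five-minute responses at 0.3 and 1 µg/ml coated CXCL12 for shape, and 25 and 100 ng/ml soluble for actin. Report the dose dependence, offer competition as a hypothesis, and follow cAMP directly with TEpacVV.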